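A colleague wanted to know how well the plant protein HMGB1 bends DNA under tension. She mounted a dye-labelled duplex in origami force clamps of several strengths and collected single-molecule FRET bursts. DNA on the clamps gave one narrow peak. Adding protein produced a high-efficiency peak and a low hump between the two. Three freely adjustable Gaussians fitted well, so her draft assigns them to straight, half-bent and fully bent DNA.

The half-bent assignment needs another control. Middle FRET density can arise only when protein and origami are together, so a clean protein-free histogram cannot exclude background. Neither can a good fit.

She should measure the same labelled DNA as a free duplex, with and without HMGB1, matching buffer, concentrations and burst selection. She should also cut the spring strand to obtain a zero-force clamp.

If the hump is missing from the duplex but persists on origami across forces, including zero, and across the sequences and proteins she tests, she should treat it as background. She can estimate its area from normalised histograms with well-separated outer peaks, hold that area fixed in every fit containing protein, and report A_bent/(A_bent + A_unbent). Leaving the area free lets it absorb real signal, while dropping the component can distort its neighbours. She should inspect the residuals and vary the fixed area to test her conclusions.

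If the hump appears on the duplex too, or changes systematically with force or added factors, its area should stay free while she investigates dye effects, fast exchange or a true intermediate.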